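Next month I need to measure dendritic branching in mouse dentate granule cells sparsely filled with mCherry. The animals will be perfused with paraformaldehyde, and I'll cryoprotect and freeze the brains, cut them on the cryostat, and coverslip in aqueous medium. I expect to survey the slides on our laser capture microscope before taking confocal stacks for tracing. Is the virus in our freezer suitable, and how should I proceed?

A filled-neuron image comes from fluorescent protein spreading through the cytoplasm and still being there when I look. So I need to think about what happens between the living mouse and the slide.

The troublesome case is fresh-frozen brain that gets air-dried and taken through ethanol and xylene for capture. Soluble mCherry and GFP vanish under those conditions. If I were picking cells by dendritic shape from that material, I'd use ChR2-YFP or eNpHR3.0-YFP, whose fluorophores are fused to transmembrane proteins.

My brains will be perfused with paraformaldehyde before they are frozen, though, and soluble reporters are suitable for imaging that tissue. Using a cryostat and looking through the capture microscope doesn't alter that. I have no reason to introduce a functional channel or pump into these neurons.

I'll cut sections thick enough to hold useful lengths of dendrite, protect them from light, and choose well-separated cells. Acquisition settings and rules for excluding cut arbors will stay consistent across animals. I'll use the mCherry virus we have and trace as usual.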